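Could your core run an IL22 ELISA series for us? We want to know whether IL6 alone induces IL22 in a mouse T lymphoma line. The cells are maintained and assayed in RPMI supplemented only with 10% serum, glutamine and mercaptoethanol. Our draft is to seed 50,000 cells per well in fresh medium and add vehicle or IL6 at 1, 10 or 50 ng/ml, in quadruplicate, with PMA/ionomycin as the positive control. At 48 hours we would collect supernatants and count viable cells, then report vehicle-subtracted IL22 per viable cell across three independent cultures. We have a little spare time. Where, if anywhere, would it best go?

The word "alone" makes the culture background the first consideration. A line maintained with a growth cytokine or conditioned medium could carry a second stimulus into the assay, but these cells receive only serum, glutamine and mercaptoethanol. Seeding in fresh medium also removes accumulated secretions. Serum factors and tryptophan-derived aryl hydrocarbon receptor ligands can influence IL22 production, but they are equally present in vehicle wells. The comparison therefore tests IL6 as the sole added stimulus in ordinary medium, which is the natural meaning of the question.

IL6 might alter growth or survival and so change total IL22 without changing secretion per cell. Viable counts address this. An endpoint count only approximates the population over 48 hours, but any growth difference large enough to distort the result would be evident in those same counts. Vehicle subtraction accounts for constitutive secretion and background from the medium.

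A negative result should also be interpretable. Doses from 1 to 50 ng/ml span the usual active range, and 48 hours allows secreted protein to accumulate even after a transient response. PMA/ionomycin tests whether the cells can release detectable IL22, while the ELISA standards show whether the assay itself worked. The line might lack sufficient IL6 receptor, but that would explain a negative answer without overturning it. Receptor staining or a phospho-STAT3 assay would therefore address a later, mechanistic question. Likewise, induction through a secreted intermediate would still count as a response to adding IL6.

Finally, quadruplicate wells contain pipetting variation, and three independent cultures provide reasonable replication for a clear induction, with the dose series helping to distinguish it from noise.

None of these considerations exposes a gap that extra work needs to fill. The ELISA series should be run as drafted, and the spare time can be kept for other work.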